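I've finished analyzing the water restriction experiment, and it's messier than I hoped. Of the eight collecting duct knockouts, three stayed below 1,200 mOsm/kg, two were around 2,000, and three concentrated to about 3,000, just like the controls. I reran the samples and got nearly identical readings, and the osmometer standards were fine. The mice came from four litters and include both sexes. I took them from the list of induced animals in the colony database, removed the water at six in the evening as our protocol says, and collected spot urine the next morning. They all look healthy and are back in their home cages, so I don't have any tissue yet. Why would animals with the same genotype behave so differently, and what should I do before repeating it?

My best bet is uneven deletion after induction. Your three groups look like nearly complete, partial and absent loss of the protein, and cells that still have it can concentrate urine quite well.

1. Check induction first. Compare each mouse's original dosing records, age and time since induction with its result. Clustering by cage or batch suggests a delivery problem, which calls for a fresh, standardized course. If the normal concentrators were induced most recently, though, they may just need longer, because tubule cells renew slowly and a stable protein can outlast its mRNA by weeks. Retest those mice about five weeks after induction began, though your protein's timing may differ.

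2. Some mice may be mislisted. Check ear tags and regenotype all eight for Cre and both floxed alleles, since the three normal ones could be Cre-negative, heterozygous or never dosed.

3. The test may have varied. Sex, wet food or urine retained from before restriction could explain intermediate values, though hardly the whole spread. Empty the bladder at the start and record weight loss.

After at least a week's recovery, measure baseline urine osmolality, then give desmopressin at about 1 µg/kg and sample over the next few hours. If the mice rank the same, the difference is intrinsic. Then collect the kidneys, fixing one for target and AQP2 costaining and freezing the other's medulla for recombination PCR, qPCR and an immunoblot, since low mRNA doesn't prove the protein is gone.

If residual protein tracks osmolality, improve induction (or wait longer if recombination is complete) and set a protein loss threshold before repeating. If loss is uniformly complete, look at sex and genetic background. Weigh poor concentrators during any further restriction, because they dehydrate quickly.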